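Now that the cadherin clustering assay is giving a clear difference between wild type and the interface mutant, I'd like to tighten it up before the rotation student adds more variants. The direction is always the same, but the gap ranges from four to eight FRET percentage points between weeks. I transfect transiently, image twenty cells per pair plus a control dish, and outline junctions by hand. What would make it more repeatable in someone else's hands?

Control expression first, since cadherin FRET depends on surface density and acceptor-to-donor ratio, and transient transfection changes both each week. Your consistent direction suggests that the difference is reproducible. Plot your existing FRET values against junctional acceptor intensity and see whether the weekly gaps converge at matched levels.

Then I'd write these into the protocol:

1. Fix the preparation. Use the same plasmid preps, DNA total, seeding density, passage range and time after transfection. Keep your current DNA ratio, or start at 1:2 donor to acceptor. Hold calcium and imaging temperature constant, since both affect junctions.
2. Set acceptance rules in advance. Choose donor and acceptor intensity windows from your existing data, and specify whether one or both neighbors must express, because those junctions aren't equivalent.
3. Run wild-type and interface-mutant dishes every session. Save the acquisition settings, allow a consistent warm-up, and image a fluorescent standard so that intensity windows carry across weeks.
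4. Include a donor-only dish for every variant each session, including your current mutant. If you measure lifetimes, calculate each variant's FRET against its own junctional baseline. Even a distant mutation that leaves trafficking normal may shift the donor's lifetime, which a shared reference would misread as a change in clustering.
5. Standardize the outlines. Use a fixed-width line or threshold macro on the intensity image, with filenames blinded and the FRET map hidden. Exclude vesicles and three-cell corners, and keep a page of accepted and rejected examples.
6. Replicate across days. Twenty cells is reasonable, but use at least three independent transfections per variant and treat those as your replicates, with session as a blocking factor.
7. Report each variant's difference from that day's wild type. You can also scale between the two controls, but retain raw values, since dividing by a four-point gap magnifies noise. Decide beforehand what control results would trigger a repeat.

Before adding variants, have the student analyze one of your old datasets blind, then run the two controls alongside you. That separates differences in outlining from differences at the bench.

If the gap still wanders at matched expression, move to sorted stable pools or a single-site inducible system, ideally in cells lacking the endogenous cadherin, which otherwise dilutes your tagged pairs.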